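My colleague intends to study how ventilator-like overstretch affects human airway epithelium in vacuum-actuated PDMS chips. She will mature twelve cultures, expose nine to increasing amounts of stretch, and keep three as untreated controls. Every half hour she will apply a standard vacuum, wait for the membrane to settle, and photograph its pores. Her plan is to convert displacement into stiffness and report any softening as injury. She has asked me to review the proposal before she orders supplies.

The photographs will calibrate applied strain well, but they may miss the tissue altogether. Even thick, mature Caco-2 epithelium makes no detectable difference to static stretch in such chips, whereas it makes recoil take about half as long again. I would expect recoil to be the better measurement for airway cells too. However, this is another tissue, and the effect varies from one laboratory to another, so she should start with a pilot.

1. Verify that steady strain rises linearly with vacuum, and find the pressure giving about 10% stretch.
2. Focus on the resting membrane. Stretched tissue leaves that plane, so the usable images will come from late recovery.
3. Hold the stretch, vent abruptly, and record. Ten frames per second for five seconds is a reasonable first setting.
4. Track the crosswise pore spacing d against its resting value d₀, giving ε = |d − d₀|/d₀. Fit ln ε against time. The retardation time τc is −1/slope.
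5. Leaving the pneumatics untouched, repeat the releases in three or four spare mature chips, before and after a sham flush.
6. Add trypsin, and revisit the same spots an hour later with the cells washed out. This baseline destroys the culture, so it comes last. Put a coated cell-free chip through identical handling.
7. If cell removal alone shortens τc by more than the scatter, test whether τc follows graded overstretch injury, including mild injury, against junction imaging or permeability.

Her interpretation should allow for two explanations of the delay. The likelier is that it depends on connections within the tissue, and the less likely is that it follows how much cell and matrix material stays attached.

Her untreated controls should run throughout, and any change of tubing or chip design calls for a fresh baseline. I recommend funding the pilot, then using τc if both tests pass and conventional injury assays if either fails.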